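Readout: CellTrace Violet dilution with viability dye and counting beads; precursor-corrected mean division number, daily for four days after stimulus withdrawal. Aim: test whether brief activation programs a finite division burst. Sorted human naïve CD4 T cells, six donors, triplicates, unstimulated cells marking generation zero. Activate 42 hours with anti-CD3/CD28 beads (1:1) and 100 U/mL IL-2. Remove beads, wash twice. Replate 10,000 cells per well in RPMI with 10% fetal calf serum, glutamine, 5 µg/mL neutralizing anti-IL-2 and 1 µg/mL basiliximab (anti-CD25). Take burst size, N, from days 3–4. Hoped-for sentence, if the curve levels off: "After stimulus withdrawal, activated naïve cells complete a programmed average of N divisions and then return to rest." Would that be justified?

I need a plateau to mean that living cells stopped dividing on their own schedule, so what else could flatten this curve? The dye could run out of range, but CellTrace Violet resolves about seven generations, and human naïve cells are only beginning to divide at 42 hours. With stimulation removed I expect fewer divisions than that, and a pile-up at background would be visible. Residual stimulation could inflate N, but bead removal, washing, low density and blockade of both IL-2 and CD25 address that. Precursor correction prevents fast dividers from being overcounted.

What keeps the cells alive, though? They go from 100 U/mL IL-2 into medium where even their own IL-2 is blocked, and calf serum is no substitute for a survival cytokine such as IL-7. Activated T cells deprived of these signals are prone to apoptosis over the next few days, just when N is to be measured.

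Mean division number describes only the survivors. If cells stall as they die, or the most divided cells die first, it can level off without any programmed return to rest. Dividing each generation's count by two for every division corrects for expansion, but cannot recover lost families. Six donors could reproduce the same misleading plateau.

The counting beads do let me check this. Summing the corrected counts gives the number of starting-cell equivalents remaining. If that holds steady while the mean flattens, the arrest is real. If it collapses, I can't tell whether the cells finished their burst or death cut it short. That seems likely enough here that I should support survival from the outset.

Low-dose IL-7 is a reasonable way to do so, although activation lowers its receptor and it can itself encourage division. I would therefore compare it with the original medium. Better survival with the same N would support a programmed burst, whereas a higher N would suggest that conditions after withdrawal help set the number. Rest also needs evidence beyond an unchanging dye profile.

So a plateau alone would not justify the sentence. I would add a parallel IL-7 arm and check that cells become small and lose Ki-67, making the claim only if they do so at the same N with the precursor cohort largely intact.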